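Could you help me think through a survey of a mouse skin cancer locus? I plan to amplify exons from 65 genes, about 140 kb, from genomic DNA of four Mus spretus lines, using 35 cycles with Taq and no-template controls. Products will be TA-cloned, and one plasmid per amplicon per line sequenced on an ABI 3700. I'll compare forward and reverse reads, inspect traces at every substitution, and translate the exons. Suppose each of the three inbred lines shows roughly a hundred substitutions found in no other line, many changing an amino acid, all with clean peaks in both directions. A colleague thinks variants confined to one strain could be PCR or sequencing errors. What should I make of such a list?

Base-calling errors are unlikely to give matching clean peaks in both directions, so they should contribute few variants. Polymerase errors are different. Each plasmid descends from one PCR molecule, and any mistake in that molecule appears cleanly in both reads. No-template controls cannot reveal this.

Taq makes roughly 2 to 10 errors per 100,000 bases copied. Allowing for the plateau, 35 cycles give perhaps 25 doublings, leaving roughly one error per 1 to 4 kb in a final molecule. Across 140 kb, that predicts about 35 to 175 false substitutions per line, nearly all unique. Around 70% of those in coding sequence would change an amino acid, whereas real variants are enriched for silent changes. True differences between spretus lines are expected, but the error burden alone could account for all hundred.

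The colleague's concern therefore holds: many, possibly most, entries are likely to be Taq errors, and none can yet be called a strain variant. Substitutions shared by independently amplified lines are much more credible. Each candidate should be re-amplified from genomic DNA, preferably with a proofreading enzyme, and the product sequenced directly. True variants in inbred lines will reappear as homozygous peaks, while the errors will vanish.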